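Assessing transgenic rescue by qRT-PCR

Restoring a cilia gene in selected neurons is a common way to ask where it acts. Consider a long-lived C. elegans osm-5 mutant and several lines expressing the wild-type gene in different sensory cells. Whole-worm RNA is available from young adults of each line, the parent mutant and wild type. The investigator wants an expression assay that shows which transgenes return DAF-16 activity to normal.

A rescue marker must first differ between mutant and wild type. The customary DAF-16 reporters, sod-3 and mtl-1, may fail this requirement and make every line look normal. In young adults of another cilia mutant, daf-10, they stay flat although longevity largely requires daf-16. Most of the DAF-16-like signal there comes from repressed targets, so the assay must cover both directions.

First, compare the parent mutant with wild type for the repressed candidates dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Include sodh-1 as a provisional induced marker, and run sod-3 and mtl-1 with a daf-2 positive control. The candidates derive mainly from one daf-10 allele at one age, and more than half of the changes in that mutant may not recur in osm-5.

Second, using several reference genes and at least three biological replicates, express each change as −ΔΔCt and take a separate mean for each class. A shared decline in repressed genes is compatible with activation, and its reversal in a transgenic line suggests rescue.

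Third, establish what drives the decline. These genes remain useful despite having other regulators, provided bacterial conditions are identical and the genetics is done. Cross osm-5 into daf-16 and daf-12 nulls, and compare each double with the matching single null. Assign a change to DAF-16 only when it is smaller without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

Fourth, if no candidate responds, profile the transcriptome. Apply hypergeometric tests to increased and decreased genes separately, using several DAF-16 lists as well as DAF-12 and pathogen-response lists. With n changed genes and K targets among N measured, chance predicts nK/N shared genes. Validate replacements by qRT-PCR.

Finally, measure lifespan in the rescued lines and double mutants. Transcripts alone cannot establish function, and whole-animal extracts may conceal induction in a few cells.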